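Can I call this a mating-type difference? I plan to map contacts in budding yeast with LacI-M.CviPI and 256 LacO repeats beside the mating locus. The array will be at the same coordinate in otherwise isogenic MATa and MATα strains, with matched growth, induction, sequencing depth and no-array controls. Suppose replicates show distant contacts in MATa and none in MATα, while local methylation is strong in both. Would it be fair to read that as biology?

Yes, that would be a fair reading.

There is a setting in which strong local signal with few distant contacts needs another look. In budding yeast, an array within about 3 kb of a nuclear pore attachment detects several-fold to over tenfold fewer distant contacts than one about 6–9 kb away, with little change locally. Someone comparing different insertion sites can therefore mistake an effect of placement for a difference between the genes they care about. They would need to measure from each array to the nearest Mlp1 peak before interpreting the counts.

Your array occupies the same coordinate in both strains, so the choice of insertion site cannot account for the difference. You are also matching induction, depth and controls, and the local methylation would show that the enzyme is working in each. Contact counts depend on cell state as well as position, and cell type is what you are varying.

Keep the array where it is, and report the result as a mating-type difference in that viewpoint's distant contacts.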